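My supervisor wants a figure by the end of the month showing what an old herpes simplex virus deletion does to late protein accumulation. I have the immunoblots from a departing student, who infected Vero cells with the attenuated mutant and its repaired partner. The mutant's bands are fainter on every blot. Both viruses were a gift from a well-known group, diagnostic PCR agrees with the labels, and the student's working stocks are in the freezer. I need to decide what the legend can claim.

The claim rests on the repaired virus being the mutant with one region restored. What evidence do I have for that? I have labels and one PCR. Any plaque pick could have fixed a hitchhiking variant, and tubes can be swapped. Even well-known groups can send pairs that are a dozen or more protein-altering changes apart, though there is too little evidence to say how commonly. Another blot would inherit the same differences.

So my first job is to get complete genomes from the student's own stocks, without growing them again. I'll map both to the same reference, confirm the deletion's endpoints, and search for point changes, indels, missing segments and foreign sequence, flagging unreadable repeats. For each variant I'll note the coding effect and divide supporting reads by depth, watching for mixtures.

If the lists agree apart from the edit, the legend can credit the deletion, with a thought for adjacent genes. Many private variants would make me doubt the pedigree and ask for a fresh, sequenced pair from one clone, although the deletion might still be responsible. Until then, I'll describe the fainter bands and say that only the target was checked, leaving other mutations possible.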